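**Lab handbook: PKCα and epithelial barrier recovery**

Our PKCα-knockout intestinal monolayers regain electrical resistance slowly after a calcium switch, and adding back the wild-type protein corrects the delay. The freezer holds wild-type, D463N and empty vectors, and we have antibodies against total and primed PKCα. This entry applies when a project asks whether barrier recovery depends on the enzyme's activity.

Make D463H and test it beside D463N, because a primed, inactive protein can fail for reasons beyond catalysis.

1. Titrate ATP and ADP against each purified protein, since priming does not reveal affinity. Expect ATP binding to weaken about 100-fold for D463H and over 1,000-fold for D463N.
2. Calculate [ATP]/([ATP] + Kd), because the weaker binder may be largely empty in cells.
3. Compare dephosphorylation, degradation and 1% Triton X-100 partitioning after 0, 4 and 24 hours of 500 nM PMA. D463H is likelier to follow wild type, but findings differ between labs, so confirm this in our monolayers.
4. Measure resistance with all four vectors, matching PKCα levels so that dosage cannot explain differences.
5. Read rescue by either mutant as catalysis being dispensable here. Check D463H for overshoot at endogenous levels, since its gain of function could bypass a requirement.
6. If both fail, including one regulated normally, corroborate with acute inhibition. Treat that as supporting evidence, because ATP-competitive inhibitors also change conformation.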